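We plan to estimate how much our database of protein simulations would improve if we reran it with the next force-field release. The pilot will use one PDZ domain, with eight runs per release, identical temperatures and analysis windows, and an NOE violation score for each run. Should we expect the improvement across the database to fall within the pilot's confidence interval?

Mismatched conditions are the usual worry, but yours are the same in both arms. What I notice is that an interval from one case is being asked to cover many. Anything that influences all the repeats equally leaves no trace in their spread. Some scores of attention to shapes versus details agree well within a sitting and poorly a week later, probably because the person's state that day affects every trial.

The PDZ domain is your one sitting. Expect its interval to be too narrow for the database, where the gain could be larger, absent or reversed. Between related force fields, average NOE differences may be only hundredths of an ångström, so you could rerun everything for nothing.

For a usable forecast, sample dozens of diverse proteins, with three runs per release. Calculate violations from each protein's pooled runs, as separate scoring tends to exaggerate them, and check the largest for misassigned residues. Include hydrogen bonds, J-couplings and radius of gyration, which may worsen as NOEs improve. Take your intervals from mixed-effects models with release fixed and protein random.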